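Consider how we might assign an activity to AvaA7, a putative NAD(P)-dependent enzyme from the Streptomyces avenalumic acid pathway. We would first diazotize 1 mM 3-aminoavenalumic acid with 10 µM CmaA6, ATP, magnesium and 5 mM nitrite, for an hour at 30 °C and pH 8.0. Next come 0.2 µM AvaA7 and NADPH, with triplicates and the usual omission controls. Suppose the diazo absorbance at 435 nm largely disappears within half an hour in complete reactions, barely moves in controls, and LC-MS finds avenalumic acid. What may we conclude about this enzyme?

Following the substrate, CmaA6 converts the amine to a diazo compound, which could then hydrolyse, couple with leftover amine or be reduced directly by NADPH. Any of these could change the 435 nm signal, but they would also occur without AvaA7, and your controls barely move. Finding avenalumic acid shows that the diazo group is replaced by hydrogen, although you would need a product standard to show that all the lost material goes that way.

Could this be a feeble side activity, visible only because the substrate is reactive? If diazotization is nearly complete, 0.2 µM enzyme is clearing close to 1 mM substrate in 30 minutes. That is roughly 5,000 turnovers, or two to three per second. Even if only a tenth of the amine were diazotized, it would be hundreds of turnovers. That is respectable for a biosynthetic enzyme, and the product is the pathway's own.

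You can conclude that AvaA7 catalyses NADPH-dependent reductive removal of the diazo group from 3-diazoavenalumic acid, giving avenalumic acid, presumably with release of N₂. This strongly supports its role as the step after diazotization in the pathway. Cofactor preference and kinetic constants remain to be measured.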